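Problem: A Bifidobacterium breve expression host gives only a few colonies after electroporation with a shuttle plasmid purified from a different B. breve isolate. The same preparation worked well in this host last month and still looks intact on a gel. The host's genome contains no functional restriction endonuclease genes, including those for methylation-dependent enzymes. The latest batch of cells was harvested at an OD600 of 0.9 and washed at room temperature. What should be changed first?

Remake the cells and keep the plasmid. DNA from another strain can transform worse than unmethylated DNA when the recipient has active restriction and the methylation does not match. That would call for plasmid from dam⁻ dcm⁻ E. coli. This host has no restriction enzymes, so changing the source is unlikely to help. The late harvest and warm washes are the likely faults. Harvest at an OD600 of 0.3–0.4, chill, wash twice in cold 10% glycerol, and concentrate 75-fold. Keep the cells on ice and repeat the electroporation alongside a no-DNA control.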